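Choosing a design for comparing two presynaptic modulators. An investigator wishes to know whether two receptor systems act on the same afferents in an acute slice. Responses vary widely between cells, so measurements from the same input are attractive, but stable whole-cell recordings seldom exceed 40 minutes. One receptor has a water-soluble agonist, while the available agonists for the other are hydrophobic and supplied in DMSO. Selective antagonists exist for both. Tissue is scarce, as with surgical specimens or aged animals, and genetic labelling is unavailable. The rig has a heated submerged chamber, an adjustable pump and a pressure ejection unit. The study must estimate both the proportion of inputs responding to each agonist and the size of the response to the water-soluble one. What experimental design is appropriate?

Test both agonists sequentially on the same input, with the hydrophobic one last because long applications wash out poorly.

- Use paired recordings or minimal stimulation, since bulk stimulation mixes afferents. Perfuse at 2 to 3 mL/min near 32 °C.
- Record five minutes of baseline, five of water-soluble agonist and ten of washout, then fifteen of hydrophobic agonist. Keep DMSO constant, at 0.1% or less.
- Define response thresholds from vehicle recordings, check paired-pulse ratios, and confirm antagonist block in a subset.
- Afterwards, replace the slice and clean the lines with ethanol.

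A brief, submaximal pulse can suffice for classification and may reverse, letting the hydrophobic agonist go first. For WIN-55,212, apply 1 µM for two minutes at 10 to 12 mL/min, then wash about five minutes, until back at baseline. Recovery is uncertain with other drugs or tissue, so pilot it.

Report the proportions responding to either, both or neither, and measure effect size against the preceding baseline, accounting for clustering by donor. If the water-soluble agonist washes out slowly, puff it to classify inputs, reserving bath application for effect size at a known concentration.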